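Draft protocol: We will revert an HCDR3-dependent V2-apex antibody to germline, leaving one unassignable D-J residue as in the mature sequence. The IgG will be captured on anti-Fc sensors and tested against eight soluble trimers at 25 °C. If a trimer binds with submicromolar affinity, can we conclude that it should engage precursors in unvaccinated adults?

Comments: Your test reagent inherits a feature from a known success. Stand-ins built that way can be easier to satisfy than the population they represent. The retained residue comes from an antibody selected for binding, whereas vaccinees generate junctions independently, so a weak trimer might pass. You could claim binding only to this construct. It should reflect common human precursors, so revise it as follows.

1. Obtain deep heavy-chain repertoires from several unexposed people.
2. Search for the same D-J junction, with spacing preserved and the unassignable position as a wildcard.
3. Count each clonotype once per donor and adopt the leading residue, which may be neither mature nor D-encoded. Report near ties as uncertain.
4. Screen with that construct, then test hits against diverse natural junctions before claiming that they engage precursors.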